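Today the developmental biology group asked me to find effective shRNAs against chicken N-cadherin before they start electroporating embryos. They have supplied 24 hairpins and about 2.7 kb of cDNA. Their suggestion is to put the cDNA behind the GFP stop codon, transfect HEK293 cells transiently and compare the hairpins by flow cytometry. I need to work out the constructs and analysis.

The choice that matters most is how much sequence goes behind GFP. Using all 2.7 kb could make useful hairpins seem ordinary, with the far sites tending to look worst. Translation continuing after distant cleavage might contribute, as might RNA folding. Either way, I need several short reporters.

First I'll mark all 24 sites and group them into native segments of about 400–650 bp, leaving out regions nobody is targeting. I'll set the ends so that sites lie near GFP while retaining a few dozen bases on either side. Where possible, adjacent segments will have a site in common.

Next I'll insert each segment on its own, in the sense direction, directly after the GFP stop codon of the same vector. Each hairpin will be co-transfected with its segment's reporter and an untargeted red one. Since the constructs may differ in brightness, all need their own empty-vector and non-targeting wells.

At 48 hours I'll run the cytometer and multiply the percentage of positive cells by their geometric mean fluorescence, obtaining G for green and R for red. The segment's empty-vector well supplies G₀ and R₀. Percentage knockdown is then 100 × [1 − (G/G₀)/(R/R₀)]. I'll shortlist hairpins above roughly 75% whose R/R₀ stays around one, because hairpins can shift fluorescence nonspecifically, often upwards.

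Before reporting, I'll plot knockdown against distance from the junction and compare the hairpins measured on two segments. Weak distant sites or conflicting readings call for a retest closer to GFP, since the trend is too loose to correct arithmetically. Hairpins separated by less than the mismatch between segments will count as tied.

The evidence behind this size range is thin, and short segments may fold unlike the complete message. I'll therefore have the finalists checked against native N-cadherin mRNA in chicken cells before the group commits any embryos.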